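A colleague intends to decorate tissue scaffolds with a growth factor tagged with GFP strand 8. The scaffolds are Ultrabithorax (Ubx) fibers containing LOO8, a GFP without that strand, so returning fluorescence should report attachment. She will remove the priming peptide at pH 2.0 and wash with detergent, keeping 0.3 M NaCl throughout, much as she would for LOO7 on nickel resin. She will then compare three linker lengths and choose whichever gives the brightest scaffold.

This plan needs a different preparation before it can compare linkers. Acid and detergent suit LOO7 on resin, but LOO8-Ubx fibers handled that way at 0.3 M NaCl do not recover fluorescence. All three linkers would appear to fail. Raising the salt to 0.5 M is insufficient, while 1.5 M produces background that looks like signal.

She should include 1.0–1.25 M NaCl in a 10-minute strip with 0.1 M glycine-HCl at pH 2.0 and in three 10-minute phosphate washes at pH 8.0. Suitable fibers are 10–20 µm across, with one part LOO8-Ubx to nine parts plain Ubx.

Next, she should incubate spare scaffolds overnight at 25°C in phosphate containing 0.5 M NaCl, with and without 120 µM free peptide. Signal-to-noise should be roughly 3. A whole growth factor, especially at a lower concentration, may not behave like free peptide, so each linker also needs comparing with the no-peptide scaffolds.

I recommend approving the linker comparison once the revised preparation gives a clear response to free peptide.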